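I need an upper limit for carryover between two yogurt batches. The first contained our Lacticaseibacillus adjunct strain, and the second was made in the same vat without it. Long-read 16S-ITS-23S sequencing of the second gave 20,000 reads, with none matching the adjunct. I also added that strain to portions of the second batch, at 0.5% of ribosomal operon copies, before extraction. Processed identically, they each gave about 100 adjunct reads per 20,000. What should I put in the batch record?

Read counts reflect both how much of an organism is present and how well it survives extraction, amplification, filtering and classification. With long ribosomal amplicons, recovery can be so poor that a genus at 10% or more gives no reads, despite showing up in other samples. Depth alone therefore sets no ceiling when recovery of the relevant strain is unknown.

You have measured it. Your target is one particular strain, and you added a known amount to the same yogurt before extraction. At 0.5%, you would expect 100 reads in 20,000, which is what you obtained. The ordinary calculation is appropriate.

1. Take relative recovery, r, as the observed share divided by the expected share, which is about one.
2. Calculate the 95% ceiling as 3/(N × r), giving 3/20,000, or 0.015%.
3. Record: "The adjunct was not detected, with an approximate 95% upper limit of 0.015% of bacterial ribosomal operon copies." Attach the recovery data.

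No second assay is needed. Other laboratories have had uneven recovery results, so repeat your check whenever the adjunct or protocol changes.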